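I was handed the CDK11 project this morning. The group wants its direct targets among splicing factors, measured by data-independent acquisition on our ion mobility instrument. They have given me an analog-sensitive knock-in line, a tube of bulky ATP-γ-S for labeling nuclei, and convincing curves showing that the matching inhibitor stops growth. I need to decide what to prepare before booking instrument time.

I should express additional tagged analog-sensitive CDK11 in this line, blot for the increase, and confirm that it pulls down cyclin L. Those growth curves only establish inhibition. Native kinase might label very little, and no acquisition scheme can find peptides that were never labeled. I can't assume the fix carries over to CDK11, so I'll compare both lines with wild type on a thiophosphate ester blot. If the original already labels strongly and yields SF3B1, I'll use it. Otherwise I'll map with extra kinase and check hits by inhibiting the original line.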